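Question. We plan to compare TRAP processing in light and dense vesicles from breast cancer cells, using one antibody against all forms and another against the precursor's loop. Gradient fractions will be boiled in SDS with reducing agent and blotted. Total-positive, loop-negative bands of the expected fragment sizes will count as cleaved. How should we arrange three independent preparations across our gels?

Best answer. Before arranging lanes, consider whether a silent antibody really means a missing segment, since an obstructed site is silent too. In fixed cells, TRAP vesicles can be loop-negative without detectable cleavage, probably because a conformation or partner shelters the loop. That would inflate the apparent cleaved share.

Such shelter requires native structure, which your boiling in SDS and reductant destroys. Uncut protein will also run at precursor size, away from the bands that you are counting. Your assignment is sound.

Put the light and dense fractions from each preparation on the same gel, keep exposures unsaturated, and compare the cleaved-to-precursor signal ratios as three pairs.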